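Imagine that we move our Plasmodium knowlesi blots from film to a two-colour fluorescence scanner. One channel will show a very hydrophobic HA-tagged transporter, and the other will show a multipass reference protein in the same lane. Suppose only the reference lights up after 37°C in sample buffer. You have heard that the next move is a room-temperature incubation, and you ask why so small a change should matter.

Here is what happens. In lysates of this parasite, a very hydrophobic protein can yield no band after 37°C treatment and yield one after room-temperature treatment, although other multipass proteins blot well at 37°C. Your scanner, like film, sees only what reaches the membrane, and the reference channel tells you only that the reference got there.

The reason is unsettled. Hydrophobic proteins can aggregate when heated in SDS, which is one possible explanation. Proteolysis during warming is another, and a cooler incubation could help with either. But the observation comes from everyday work on a single protein, with no head-to-head test, so it could also reflect a marginal band coming and going with preparation, transfer or exposure.

You do not need to choose an explanation to act. Start with fresh lysate containing protease inhibitors. Treat it with DNase I, because an unheated sample is otherwise stringy with DNA. Half an hour at 37°C is workable at this stage, before any sample buffer is present. Now add an equal volume of 2X Laemmli buffer, which is 4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol and 0.02% bromophenol blue. Then, and this is the step to remember, leave the tube at room temperature. Begin with 45 minutes.

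Run it next to untagged parasites, transfer, probe and scan the full lane. You are hunting for a band the control lacks, possibly faint and possibly a fifth smaller than predicted. If you still see nothing, share one fresh lysate between the two temperatures and run equal amounts on one gel. When both fail, examine the transfer and the construct, and look for expression by immunofluorescence.

So, faced with that empty HA channel, leave your working 37°C protocols alone and give this transporter a room-temperature lane before you design a new plasmid.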